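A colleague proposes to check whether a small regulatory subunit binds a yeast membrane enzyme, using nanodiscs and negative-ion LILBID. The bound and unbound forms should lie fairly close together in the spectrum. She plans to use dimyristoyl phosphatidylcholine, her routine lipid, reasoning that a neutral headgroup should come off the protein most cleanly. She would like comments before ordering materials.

Neutral lipids do not come off more cleanly here. In empty discs, peak widths show that anionic phosphatidylglycerol matches phosphatidylcholine when both have dioleoyl chains, and leaves about half as many lipids on the scaffold when both have dimyristoyl chains. She should order dimyristoyl phosphatidylglycerol, expecting sharper enzyme peaks, and check resolution, activity and oligomeric state in it. If the peaks separate and the enzyme behaves normally, she should adopt it. If function or assembly changes, she should keep phosphatidylcholine and separate the masses by isotope labeling.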